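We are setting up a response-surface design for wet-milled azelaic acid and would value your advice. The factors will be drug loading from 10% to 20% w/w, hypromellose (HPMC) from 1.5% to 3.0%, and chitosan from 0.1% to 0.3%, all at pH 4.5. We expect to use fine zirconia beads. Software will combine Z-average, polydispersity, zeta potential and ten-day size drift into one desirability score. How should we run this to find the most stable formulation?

Make the absence of needles a condition that every run must meet before it receives a score. These suspensions can grow micron-sized needles while all your responses look acceptable, because dynamic light scattering mainly reports the prevailing nanoparticles. Batches finer than about 400 nm usually contain needles immediately, and warm storage extends the failure to coarser ones. An optimiser that rewards small size will steer you towards those fine batches.

1. Change the milling to 0.45–0.55 mm polystyrene beads for 240 minutes at 4000 rpm, with continuous cooling. This avoids needles for ten days at room temperature, although some batches still fail at 40 °C. Expect broader distributions and sizes that sometimes reach about 1 µm.
2. Make sure the design includes 3.0% HPMC, the preferred level, and pairs it with 0.3% chitosan at 20% drug. At that loading, 0.1% chitosan can fail when warm, and extra HPMC does not rescue zirconia milling.
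3. Photograph the unmilled suspension. Straight after each run, redisperse a sample, spread a thin, undiluted film, seal the slide, and photograph several fields at 200× and 500×. Take your scattering and zeta measurements alongside.
4. Keep sealed portions for ten days at room temperature and 40 °C, then repeat the examination. Compare with the unmilled and day-zero pictures to separate new needles from crystals that survived milling.
5. Assign zero desirability to any run with needles longer than 2 µm at any examination. Good size results must never offset this. If every run fails, try gentler or cooler milling.
6. Rank the passing runs by size drift and redispersibility, which catch aggregation and caking.
7. Prepare the predicted optimum and put it through the same screen, since a fitted size cannot clear it.

Take that formulation forward if it passes, and continue microscopy throughout the longer storage needed to set its shelf life.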